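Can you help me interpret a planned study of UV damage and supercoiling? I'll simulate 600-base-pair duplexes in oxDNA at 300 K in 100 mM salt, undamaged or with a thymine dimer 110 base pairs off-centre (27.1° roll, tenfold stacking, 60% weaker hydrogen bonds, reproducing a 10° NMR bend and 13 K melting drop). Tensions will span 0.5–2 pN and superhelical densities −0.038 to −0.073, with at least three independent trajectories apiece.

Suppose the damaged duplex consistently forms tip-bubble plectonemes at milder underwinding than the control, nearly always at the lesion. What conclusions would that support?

A tip-bubble plectoneme forms where it is cheapest to open base pairs and bend the duplex sharply, so your readout responds to local weakness and bending. If the lesion did nothing, both duplexes would share an onset and a distribution of positions. A short tethered duplex can favour its middle, but your lesion is 110 base pairs off-centre, and the undamaged control reveals any preference of the underlying sequence. Neither readily explains your result.

The main question is whether the parameters manufacture the effect, particularly since experimental bend estimates for the dimer vary. To overturn the qualitative finding, the real lesion would have to offer almost no advantage for opening or kinking. Your 10° bend is modest, and the weakened pairing is constrained by a 13 K melting drop. A larger bend should, if anything, strengthen localisation, while a smaller one would leave the weak spot in place. Parameter choice is therefore likely to change the size of the shift much more than its direction.

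Tip bubbles also move slowly once pinned, so a trajectory can remain wherever one first forms. That limits claims about equilibrium occupancy, but trapping at random sites would not repeatedly select the lesion across independent runs and conditions.

You could conclude that, in this model, a thymine dimer lowers the underwinding needed to form a tip-bubble plectoneme and pins it at the damage, consistent with the lesion making opening and tip bending cheaper. Report the onset shift at each tension and the fraction of events at the lesion, treating both as specific to your model, length and salt. This supports the hypothesis that negative supercoiling exposes UV lesions at plectoneme tips. Whether that helps repair proteins find them needs experiments, and separating the contributions of bend and weakened pairing would need simulations that change each alone.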